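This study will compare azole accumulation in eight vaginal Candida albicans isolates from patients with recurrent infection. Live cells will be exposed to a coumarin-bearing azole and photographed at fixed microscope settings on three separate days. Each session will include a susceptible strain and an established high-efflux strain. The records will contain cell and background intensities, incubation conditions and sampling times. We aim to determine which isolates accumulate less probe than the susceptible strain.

Brightness arises from uptake as well as efflux, and visible uptake apparently requires growth. Rhodamine-style loading in PBS, with or without glucose, can therefore leave every strain dark. We will analyze only cultures labeled while growing in YPAD, initially at 1 µM for two hours. Because evidence for these conditions is limited, sessions without a labeled susceptible strain will be excluded.

The probe's antifungal action can also increase later uptake, probably through membrane leakage. A preliminary time course will fix an endpoint preceding that increase. We will average cell-minus-background intensity across days.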